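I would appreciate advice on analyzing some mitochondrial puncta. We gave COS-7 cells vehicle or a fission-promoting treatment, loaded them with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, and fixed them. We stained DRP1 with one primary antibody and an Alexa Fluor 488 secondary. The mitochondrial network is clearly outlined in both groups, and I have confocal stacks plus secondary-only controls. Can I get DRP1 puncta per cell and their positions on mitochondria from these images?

Most people would count the green puncta and overlay them on the red channel in the same cells, and that is right here. Separate dye-free coverslips are called for when counting proximity ligation spots, whose numbers can fall after CM-H2XRos loading. Your puncta come from a fluorescent secondary antibody, with no ligation or amplification, so there are no PLA spots to lose. Set a common threshold using your controls, count through whole cells, and judge mitochondrial overlap in single optical planes. You can go ahead with the existing images.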